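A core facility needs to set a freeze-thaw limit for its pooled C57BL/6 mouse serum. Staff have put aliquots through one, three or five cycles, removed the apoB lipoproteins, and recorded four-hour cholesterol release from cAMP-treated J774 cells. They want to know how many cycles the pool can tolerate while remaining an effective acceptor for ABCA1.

Label reaches the medium through several routes. After blank correction, stimulated cells give T = B + A, where B is basal efflux and A is the induced part attributed to ABCA1. Unstimulated cells give U ≈ B, so A ≈ T − U.

Although A is substantial for human serum, mouse serum should give roughly T = 11% and A = 1 point (0-2). Destroying all ABCA1 acceptor activity could therefore leave T near 10%, apparently well preserved.

Measure T and U in replicate for every aliquot and judge stability from T − U. This also checks the assumed size of A, for which evidence is sparse.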